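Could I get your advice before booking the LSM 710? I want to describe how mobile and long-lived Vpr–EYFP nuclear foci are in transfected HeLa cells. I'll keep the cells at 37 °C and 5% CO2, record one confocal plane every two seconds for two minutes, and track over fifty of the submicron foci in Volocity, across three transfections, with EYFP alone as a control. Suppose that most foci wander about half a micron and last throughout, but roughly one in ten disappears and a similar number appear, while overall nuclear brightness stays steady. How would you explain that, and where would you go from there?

Let's draw the nucleus from the side. It is roughly 5–8 µm deep, and our confocal section is roughly 0.8 µm thick. Reading a track's start and end as assembly and disassembly works for objects confined to a plane, such as spots on a flat membrane. Our foci can move vertically too.

If they wander half a micron sideways, we should expect similar movement in depth, about the distance from the section's centre to its edge. That could easily remove one focus in ten and bring in as many. True turnover could also give balanced counts, and steady nuclear brightness fits either explanation. EYFP alone cannot separate them. Bleaching is a poor explanation, since brightness holds and new foci appear.

We should therefore read these as mostly persistent, locally mobile foci, with the appearances and disappearances most likely being movement through focus. We cannot extract lifetimes from those events. Let's book time for z-stacks at roughly 0.4 µm spacing, covering the nucleus every five to ten seconds at low power, and track in three dimensions. We expect the missing foci to turn up in adjacent planes, and should count disassembly only when one fades well inside the volume. Longer, sparser recordings can then test persistence beyond two minutes.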